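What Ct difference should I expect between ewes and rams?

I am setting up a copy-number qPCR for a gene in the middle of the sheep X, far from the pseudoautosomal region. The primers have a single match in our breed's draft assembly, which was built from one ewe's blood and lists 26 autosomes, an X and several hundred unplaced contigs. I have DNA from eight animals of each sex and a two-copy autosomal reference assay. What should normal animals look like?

Expect ewes to cross the threshold about one cycle before rams after normalisation, and run the assay as you have designed it.

Check with a dilution series that both primer pairs amplify at close to 100% efficiency. For each animal, calculate ΔCt = target Ct − reference Ct. Subtract the ΔCt of a normal ewe to get ΔΔCt, and estimate copy number as 2 × 2^(−ΔΔCt). Ewes should come out near two and rams near one.

An X label deserves more suspicion when the sequenced animal was male. Stretches of his Y can then end up inside the assembled X or an autosome, even if no Y is listed, and a supposed X target may give no product in females. With such a reference, you would compare local female and male read depth before predicting anything.

Your assembly came from a ewe, so there was no Y to misplace, and that extra work is unnecessary. Include no-template controls, look for a single melt peak in both sexes, and go ahead.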